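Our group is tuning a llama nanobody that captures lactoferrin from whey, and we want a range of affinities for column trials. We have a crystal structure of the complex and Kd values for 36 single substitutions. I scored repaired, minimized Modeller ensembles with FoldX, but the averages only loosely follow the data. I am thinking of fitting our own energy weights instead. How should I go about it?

Try a different source of structures before fitting anything. FoldX sees only the coordinates Modeller gives it, so the loose agreement is a verdict on both programs. Faults common to a whole ensemble can outlast repair, minimization and averaging. New weights would use up your scarce measurements and could take unphysical values while compensating for those faults.

Start from your crystal structure and produce about 20 Rosetta models and 20 Modeller models for the original nanobody and each substitution. Minimize them all alike. Score them with FoldX, a statistical potential and MM-GBSA, preparing the inputs as each requires. Correlate each variant's mean with RT ln Kd, adding models until the correlation stops rising. Pick the builder and score jointly by bootstrapping over substitutions, and confirm on some you kept out.

The builder can change a correlation by about twofold, but the evidence is slim and may not carry over to nanobodies. Your side-by-side results will tell you. Either way, take several varied candidates per affinity range into the column trials.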